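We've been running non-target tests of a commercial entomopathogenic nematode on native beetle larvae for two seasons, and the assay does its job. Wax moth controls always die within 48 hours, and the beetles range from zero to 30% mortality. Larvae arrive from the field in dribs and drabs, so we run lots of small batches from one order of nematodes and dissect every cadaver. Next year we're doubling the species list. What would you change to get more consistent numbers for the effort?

I'd replace the all-or-nothing wax moth control with a low-dose one that measures nematode potency. Wax moths are so susceptible that a full dose can kill them all even after the stock has weakened considerably. With one order spread over many batches, a species collected late could look resistant simply because it met older nematodes.

You can check this now by plotting beetle mortality against stock age, within species where possible. Then I'd make these changes:

- Run about 20 wax moths individually with each session, at a dose that kills roughly half. Try 1, 2, 5 and 10 infective juveniles per larva to find it. Watch the trend across sessions, as single results will be noisy.

- Order fresh nematodes about monthly, store them as labelled, and overlap old and new lots once. Dose by live count from three aliquots, mixing as you go because they settle quickly.

- Hold larvae individually and start batches on a fixed day every week or two. They can then share controls, and animals injured during collection drop out beforehand. Test species that keep poorly straight away.

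- Include untreated larvae of each species, if you don't already, because background deaths could explain much of a 0 to 30% range. Keep substrate, moisture, temperature and scoring day fixed, and record instar or weight.

- Aim for 30 to 50 exposed larvae per species across at least three batches. Three deaths in ten is compatible with about 7 to 65% mortality, so much of your scatter may be sampling noise. Pool batches in a binomial model with batch as a random effect.

To save effort, keep cadavers individually on White traps, where emergence confirms both infection and reproduction, and dissect only those yielding nothing. If decay makes that unreliable, or most never yield nematodes, stick with dissection two or three days after death. Use one high dose for the initial screen, reserving dose series for species with confirmed infections.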